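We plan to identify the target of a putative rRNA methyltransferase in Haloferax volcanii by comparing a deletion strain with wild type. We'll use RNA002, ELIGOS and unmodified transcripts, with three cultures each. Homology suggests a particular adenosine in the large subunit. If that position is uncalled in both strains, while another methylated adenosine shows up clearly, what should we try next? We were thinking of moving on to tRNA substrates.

That move would use success at one position to vouch for a negative at another. A positive control proves that a method sees the control. It may still overlook a chemically similar target, and removing something that it never saw will leave the readout unchanged.

Your visible adenosine therefore couldn't clear the predicted one, and you might abandon the right substrate. In E. coli, this method normally detects m6A2030, made by RlmJ, but misses m6A1618, made by RlmF. Losing the A2030 call suggests reduced methylation, whereas losing RlmF can pass unnoticed. No one knows the cause, and reports from other labs are mixed. Whether your archaeon has a similar blind spot has to be tested.

A missing call in a mutant is informative only if that same site is detectable in wild type. First inspect coverage and error rates for about five nucleotides on either side of your adenosine, because signals can be displaced. If wild type still shows nothing, record the site as undetermined and change the assay before changing the substrate. Use oligonucleotide mass spectrometry on a fragment spanning the position, from wild type, the deletion and ideally a complemented strain. If the prediction is right, the methyl group should be present, absent and restored, respectively. Turn to tRNA if these direct measurements exclude the site.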